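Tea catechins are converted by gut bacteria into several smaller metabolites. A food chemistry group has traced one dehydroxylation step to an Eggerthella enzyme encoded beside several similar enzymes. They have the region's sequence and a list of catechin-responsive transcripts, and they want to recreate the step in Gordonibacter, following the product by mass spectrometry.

Cloning the subunits and recognizable maturation genes is customary, but it assumes that essential partners have informative names. In this family, even hypothetical genes can be indispensable. Partners tend to lie together and respond together, so take every catechin-induced neighbor along with the regulators. Partners serving several tandem enzymes may stay on constantly, so also take the shared accessory block at this array's end. Another cluster's block may not substitute. The catechin enzyme needs its accessory set, but individual requirements are uncertain, so confirm product before removing anything.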